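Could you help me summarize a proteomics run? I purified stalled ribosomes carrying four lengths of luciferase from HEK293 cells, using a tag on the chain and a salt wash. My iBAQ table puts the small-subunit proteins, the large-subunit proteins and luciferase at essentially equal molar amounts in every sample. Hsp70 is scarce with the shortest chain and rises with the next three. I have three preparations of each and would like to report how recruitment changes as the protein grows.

An iBAQ value counts Hsp70 wherever it sits on the particle. That can mislead when a harsh wash removes the 40S, uncovering ribosomal segments that Hsp70 may bind. Your two subunits are equimolar, so that loss has not occurred, and the usual analysis applies.

Divide Hsp70's iBAQ by the mean for large-subunit proteins in each preparation. Plot this ratio against chain length, showing all three replicates. Report the rise as length-dependent recruitment, with the ordinary qualification that you measured only the binding that survived purification.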